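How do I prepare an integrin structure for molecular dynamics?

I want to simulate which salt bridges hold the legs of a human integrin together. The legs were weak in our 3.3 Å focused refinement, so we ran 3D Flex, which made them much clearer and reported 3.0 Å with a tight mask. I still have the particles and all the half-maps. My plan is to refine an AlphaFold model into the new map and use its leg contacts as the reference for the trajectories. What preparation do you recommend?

Best answer: Your reference contacts depend on side-chain positions, so verify that the map can supply them. In 3D Flex, a single deformation model serves both half-sets and may put matching noise into them. If that noise is mostly in the solvent, the tightly masked FSC will look fine. Noise substitution corrects for masking effects and does not settle this question.

1. Keep your gold-standard focused refinement as the control, making sure it uses the same particles.

2. From each pair of unfiltered half-maps, compute the FSC without a mask and then with one common tight mask. Per shell, FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²), where F₁ and F₂ are the halves' Fourier coefficients.

3. Follow the unmasked curves to Nyquist. This is the deciding step. An earlier fall is normal, but a late plateau, bump or rise found only in Flex suggests overfitting. Record where it starts. If both show it, look for something shared, such as duplicate particles.

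4. Compare density and local resolution between maps for the head and each leg separately.

5. If the unmasked curve is clean and the density is better, refine against Flex to its local resolution.

6. If it is suspect, disregard detail at or finer than the onset. Provided the legs are resolved at clearly coarser resolution, low-pass filter Flex to that resolution or slightly coarser. Fit your predicted leg domains with distance restraints, leaving side chains uninterpreted. Then refine the entire integrin against the focused map with reference restraints.

7. Confirm that fitted helices and domains match the filtered density, and calculate the model-map FSC against the focused map. Report masked and unmasked curves and the map behind each region.

If you needed step 6, treat the leg salt bridges as hypotheses for the simulations to explore. How often this artifact occurs is unknown, and even a clean curve does not prove a map unbiased.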